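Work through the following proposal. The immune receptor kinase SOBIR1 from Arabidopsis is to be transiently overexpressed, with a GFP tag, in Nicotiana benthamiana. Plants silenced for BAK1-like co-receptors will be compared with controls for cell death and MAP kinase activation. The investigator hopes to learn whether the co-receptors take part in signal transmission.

1. Why would weaker responses leave the matter undecided?

In N. benthamiana, the knockdown diminishes the overexpressed SOBIR1 protein itself. How much of the weakening follows from having fewer receptors remains an open question.

2. Which measurement should come first?

Measure receptor abundance. Co-express an unrelated GFP-tagged membrane protein of distinct size, immunoprecipitate from equal total protein near 40 hours, and blot. Steady or increased SOBIR1 permits the usual interpretation. Losing SOBIR1 alone indicates a selective effect, while losing both points towards poor expression overall.

3. How can the investigator proceed if SOBIR1 declines?

In unsilenced plants, co-express it with dominant-negative BAK1 (D416N or C408Y), which obstructs normal co-receptor function. Include wild-type BAK1 and neutral controls. Use an OD600 of 0.5 per construct and 1 for the expression booster P19. Immunoprecipitate at two days and calculate phosphorylation per receptor as Pro-Q Diamond signal divided by Sypro Ruby signal. Compare abundance once more, trying an adjusted inoculum if it differs, and score death at three days. Accept a signalling role when the variants reduce both readouts against wild-type BAK1 at matched receptor levels.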